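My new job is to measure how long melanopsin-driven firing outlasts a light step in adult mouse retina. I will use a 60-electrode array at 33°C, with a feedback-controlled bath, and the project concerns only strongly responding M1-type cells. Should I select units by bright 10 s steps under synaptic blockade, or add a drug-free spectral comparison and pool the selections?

Temperature drift is the usual worry with kinetics, but the controlled bath answers it.

Selection by spiking does ask more of a cell than having the pigment, and extra demands hide true positives. ATP7A staining, for instance, misses normal amounts of that copper pump unless it is concentrated in the Golgi. Blockade can similarly lose about two thirds of putative melanopsin cells, probably those too weak to fire alone. Labs differ on this, so for a census I would check it with cone-matched spectra.

But that loss requires weak responders to be among my targets, and mine are strong M1 cells, whose firing without synaptic input is textbook physiology. Pooling would probably bring in subtypes I don't want.

I'll use blockade alone: apply 80 µM DNQX and 130 µM DL-AP4, confirm that brief-flash responses disappear, and keep units responding strongly to ten 10 s steps at 460 nm, 90 s apart.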